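Dear student,

Count every peak from an Arctic water sample amplified with primers for the diatom *Pseudo-nitzschia*, and you may report a species too many. The supposedly specific primers also match a cold-water diatom of another genus, whose product falls within the expected size range.

Immunologists meet the same trouble in mouse colon. Their standard surface-marker rule for dendritic cells admits unusual macrophages, which lack the very marker used to exclude macrophages, and so inflates the count. Each rule has been carried into a place with inhabitants that it was never tested against. Now to your plan.

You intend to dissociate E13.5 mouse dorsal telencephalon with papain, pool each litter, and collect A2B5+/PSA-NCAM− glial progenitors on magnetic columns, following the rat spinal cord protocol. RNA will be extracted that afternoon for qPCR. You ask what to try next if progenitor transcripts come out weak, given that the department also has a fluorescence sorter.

Your definition of a cell type is also far from home, where unrelated cells may satisfy it. A2B5 could admit strangers as the primers do, and PSA-NCAM depletion could miss neurons as the colon rule misses macrophages. Weak transcripts would then reflect dilution, which you might mistake for low expression. The sorter would only collect the same mixture more precisely. And unlike a stray peak, a cell can't be set aside once it is in your lysate.

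In E15 rat dorsal telencephalon, nearly four-fifths of these cells are postmitotic neurons. In mouse that is only a suspicion, so first stain a fresh aliquot for βIII-tubulin. If neurons are there, pilot the rat remedy, which exploits their weak adhesion and poor survival. Grow the cells on fibronectin/laminin in serum-free DMEM/F12 with N2 and 10 ng/mL bFGF for about seven days, passaging twice and discarding unattached cells. Extract RNA when a sister culture shows no neurons among 300 cells, and call the samples culture-expanded.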